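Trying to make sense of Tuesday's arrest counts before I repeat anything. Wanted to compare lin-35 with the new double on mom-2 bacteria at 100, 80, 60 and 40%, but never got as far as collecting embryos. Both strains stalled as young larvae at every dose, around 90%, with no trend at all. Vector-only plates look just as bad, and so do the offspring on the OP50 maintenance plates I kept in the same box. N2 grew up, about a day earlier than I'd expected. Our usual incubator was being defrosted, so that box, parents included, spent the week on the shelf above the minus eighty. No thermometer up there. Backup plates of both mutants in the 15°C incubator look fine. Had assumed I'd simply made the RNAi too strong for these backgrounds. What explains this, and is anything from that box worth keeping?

The box almost certainly got too warm. lin-35 mutants arrest as young larvae at around 26°C, and a minus eighty gives off plenty of heat. That also explains the early N2, while arrest on vector and OP50 rules out RNAi strength.

The counts say nothing about mom-2, and I'd discard the plates, since the arrest is largely irreversible and the survivors are heat stressed. Just note that the double arrested too.

Expand the 15°C backups, give them a generation at a verified 20°C, and repeat the same doses with vector controls. To confirm the cause, leave a min/max thermometer in the box on that shelf for a day or two.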